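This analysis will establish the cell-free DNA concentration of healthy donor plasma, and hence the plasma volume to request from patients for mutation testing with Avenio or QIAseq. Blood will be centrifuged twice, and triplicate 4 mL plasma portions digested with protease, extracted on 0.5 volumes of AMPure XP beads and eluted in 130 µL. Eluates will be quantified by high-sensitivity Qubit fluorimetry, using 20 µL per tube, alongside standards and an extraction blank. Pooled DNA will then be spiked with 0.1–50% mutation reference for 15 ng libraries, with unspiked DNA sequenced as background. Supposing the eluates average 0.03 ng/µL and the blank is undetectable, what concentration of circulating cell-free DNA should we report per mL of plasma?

I'll start with the arithmetic. An eluate of 130 µL at 0.03 ng/µL contains 3.9 ng, which from 4 mL is about 1 ng per mL of plasma. That is low against the several ng/mL typical of healthy donors, and it equals the circulating concentration only if recovery is nearly complete.

Could the Qubit be misleading me? Each tube receives 0.6 ng, above the assay's lower limit of roughly 0.1–0.2 ng, and the blank is clean. I expect some imprecision, but not a severalfold error. The blank, however, tells me nothing about losses.

So what do the beads recover? Changing extraction supplier need not matter much, but AMPure XP selects by size according to the PEG and salt supplied with the beads. At 0.5 volumes, it mainly binds fragments longer than roughly 500–700 bp. Cell-free DNA is mostly around 165 bp, so the bulk will stay in the discarded supernatant. Protease releases it from histones but does not make it bind. I would expect the eluate to be enriched in long DNA, including residual leukocyte genomic DNA, with most of the intended material lost.

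The sequencing would not reliably expose this, because the mutation reference is added after extraction. It could give excellent allele fractions while the same extraction discarded patients' short tumour fragments.

I therefore wouldn't report a circulating concentration from these data. The 1 ng/mL is only the yield of a size-biased extraction, probably a substantial underestimate, and the implied 15 mL of plasma per library should not set patient requests. I would repeat with a dedicated cell-free DNA kit, or roughly 1.8 volumes of beads validated in plasma, measure recovery of a 160–170 bp spike added before extraction, and confirm the nucleosomal peak by electrophoresis before calculating the volume needed.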